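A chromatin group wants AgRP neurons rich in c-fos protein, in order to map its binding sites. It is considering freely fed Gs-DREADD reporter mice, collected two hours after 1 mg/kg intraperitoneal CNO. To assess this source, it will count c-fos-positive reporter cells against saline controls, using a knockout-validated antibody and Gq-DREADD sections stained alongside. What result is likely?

Cross-reaction with related Fos proteins is the usual concern, but the knockout validation addresses it.

The design resembles those in which a late product stands in for an earlier activity, and so misses cases that never reach the product. Some phages, for instance, multiply without forming visible plaques. Similarly, Gs activation in AgRP neurons can phosphorylate CREB without detectable c-fos, so a test of receptor function should rest on phosphorylated CREB.

That error requires someone to read missing c-fos as missing activity. This group wants the protein itself, and a neuron that signals without making it is no more useful than a resting one. The count therefore measures exactly the right thing. Limited evidence predicts little or no rise over saline. Stain as planned, and reject this source if few cells are positive while the Gq sections stain well.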